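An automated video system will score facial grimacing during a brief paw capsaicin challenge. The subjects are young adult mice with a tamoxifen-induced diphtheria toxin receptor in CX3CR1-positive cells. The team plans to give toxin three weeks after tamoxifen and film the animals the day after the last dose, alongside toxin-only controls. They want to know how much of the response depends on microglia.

**Would less grimacing implicate microglia alone?** It would not. Dorsal root ganglion macrophages can also be depleted then, despite the three-week interval.

**Which day is more promising?** Try day 3, when ganglion counts can have rebounded while spinal microglia remain scarce. Whether this changes behaviour is unproven.

**What settles the choice?** Stain cord and ganglia for Iba1 and paw skin for F4/80, in a pilot on days 2 and 3 and in the filmed mice. Film when only microglia remain below control levels, or otherwise report a combined loss.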